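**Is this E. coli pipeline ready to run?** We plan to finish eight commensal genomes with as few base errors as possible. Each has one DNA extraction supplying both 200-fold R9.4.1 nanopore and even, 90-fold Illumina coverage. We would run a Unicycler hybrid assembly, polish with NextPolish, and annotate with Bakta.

**Best answer:** People often worry that the two read sets represent different subcultures, but your shared extraction rules that out.

Look instead at how your last correction reuses the evidence that built the draft. Whatever that evidence couldn't settle before tends to stay wrong. A second source can help even if it adds mistakes, provided those are removable.

Here, short reads probably can't fix errors in repeats, so your finished genomes may keep avoidable ones. In Salmonella, long-read polishing with medaka raises errors from tens to thousands, yet NextPolish then leaves about six, against several dozen without medaka. I'd suspect the same in E. coli, though that needs checking.

So run medaka once after Unicycler, with the model matching your basecaller, then four rounds of NextPolish. For one isolate, also finish a version without medaka. Inspect the sites where the two final assemblies disagree, using both read sets, especially in repeats and homopolymers. If the benefit carries over, the reads should mostly favour the medaka version.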